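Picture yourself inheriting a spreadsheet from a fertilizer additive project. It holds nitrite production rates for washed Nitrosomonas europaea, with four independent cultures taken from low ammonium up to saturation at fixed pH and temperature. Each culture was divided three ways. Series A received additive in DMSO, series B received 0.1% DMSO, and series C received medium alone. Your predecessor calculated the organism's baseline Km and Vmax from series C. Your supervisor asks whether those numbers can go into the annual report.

Whenever a baseline comes out of an inhibitor experiment, ask what was in the control. Trouble arises when the solvent control is taken to represent uninhibited cells. In ammonia-oxidizing bacteria, 0.1% DMSO can pull apparent Km and Vmax down together, by something like a tenth to a third, while the cells grow perfectly well. Nitrosospira multiformis looks more sensitive than our organism. The picture is uneven across labs, so anyone hoping to use a solvent control that way should first compare it with solvent-free curves.

Now look at which series your predecessor chose. It was C, and those cells received only medium. DMSO in the other vessels has no bearing on that baseline, so the answer to your supervisor is yes.

Proceed in the ordinary way. Each culture gets its own fit to v = Vmax × S/(Km + S). Report the mean of each parameter with its 95% confidence interval, give the pH and temperature, and say whether Km means total ammonium or free ammonia. You have nothing to correct and nothing to repeat.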